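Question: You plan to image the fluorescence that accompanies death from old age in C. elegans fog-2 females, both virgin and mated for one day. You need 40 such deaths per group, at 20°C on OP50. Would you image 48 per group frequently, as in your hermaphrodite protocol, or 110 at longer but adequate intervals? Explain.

Model answer: The smaller design takes its allowance for losses from another class of animal. Such estimates lean toward their source, just as experience with human serum overstates how much cholesterol the transporter ABCA1 exports into mouse serum. Here the source is the hermaphrodite, which usually dies of age, so the allowance may be too slim and leave half the recordings unusable.

I would take 110. Virgin females rarely dry on the wall, but over half can rupture through the vulva. A day's mating largely prevents this, yet can remove half by internal hatching. At 40–45% retention, 110 animals supply roughly 44–50 deaths. Other laboratories' results are mixed, so I would first follow a pilot through its whole life and classify every loss.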